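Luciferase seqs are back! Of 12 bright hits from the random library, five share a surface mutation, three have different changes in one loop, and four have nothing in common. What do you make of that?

The loop is your strongest lead, because different changes in one region must have arisen independently.

- The surface mutation may improve folding or stability, or may just have been common before screening. Check whether those five also share silent changes, which would suggest siblings and count as one discovery. Sequence about ten unselected clones too, since finding it there would suggest library background.
- The loop may affect substrate binding or turnover, and is worth NNK saturation at the mutated positions.
- The other four could be separate improvements or screening noise, so keep any that repeat.

I'd retest all 12 from fresh transformants in triplicate, then make the surface and loop changes singly in the parent. Normalize light output to luciferase protein to separate expression from activity, and read at a fixed time after adding substrate. Then, if the surface mutation helps, combine it with the best loop change.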